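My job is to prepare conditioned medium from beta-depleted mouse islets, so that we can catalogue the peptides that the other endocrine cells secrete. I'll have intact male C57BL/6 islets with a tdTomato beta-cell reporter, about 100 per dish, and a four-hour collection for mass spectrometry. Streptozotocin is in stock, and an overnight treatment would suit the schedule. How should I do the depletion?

I need to destroy one population while relying on its neighbours to work normally. It's tempting to push the treatment until the target is gone, but damage grows with exposure and can take out the very cells I mean to observe. Something similar happens when hypothalamic neurons are chronically freed from inhibition: they can die, probably of overexcitation, and the lesion gets interpreted as altered signalling.

My vulnerable cells are the non-beta cells. If they die, I'll underestimate real secretion and list their spilled contents as secreted peptides.

I can't infer their safety from the drug's entry through GLUT2. Over 16 hours, 1 mM selectively depletes beta cells, yet 1.5 mM kills nearly all islet cells, whether directly or through the islet's collapse. That window comes from one laboratory, so I'll locate it here. After a day's rest, dishes will get vehicle or 0.5, 1.0 or 1.5 mM fresh drug for 16 hours. At the end of the collection period, I'll count living reporter-positive, living reporter-negative and dead cells, including shed ones. I'll take a dose that leaves non-beta survival near the vehicle value, even if some beta cells remain.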